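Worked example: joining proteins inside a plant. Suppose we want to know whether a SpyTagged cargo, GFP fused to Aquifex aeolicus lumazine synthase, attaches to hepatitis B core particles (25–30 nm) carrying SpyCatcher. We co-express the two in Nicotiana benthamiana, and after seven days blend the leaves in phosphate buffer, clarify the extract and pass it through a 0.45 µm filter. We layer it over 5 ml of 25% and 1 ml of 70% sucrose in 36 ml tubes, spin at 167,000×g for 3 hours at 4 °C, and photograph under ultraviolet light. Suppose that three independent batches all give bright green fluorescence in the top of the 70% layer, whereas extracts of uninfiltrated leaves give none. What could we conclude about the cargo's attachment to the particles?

The cushion test assumes that unattached cargo is small enough to stay above the sucrose, so that fluorescence travels down only when a core particle carries it. That is reasonable for GFP alone, but Aquifex aeolicus lumazine synthase assembles into a very stable 60-subunit cage of about 1 MDa and 16 nm. With GFP on every subunit, it becomes roughly 2.7 MDa and 20 to 25 nm across, approaching the size of the core particles.

Such a cage passes easily through a 0.45 µm filter and should sediment at very roughly 40 to 50 S, compared with about 3 S for GFP. Three hours at 167,000×g can move it several centimetres. The 25% sucrose slows it, but a substantial portion should cross that short layer and collect where the dense, viscous 70% sucrose checks its progress. Only a fraction needs to arrive to give a bright band. GFP fusion would have to abolish assembly almost entirely to prevent this, which is unlikely for a scaffold that tolerates fusions so well.

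Leaf compounds can also fluoresce under ultraviolet light, particularly after infiltration, but they are unlikely to produce a bright green, rapidly sedimenting band. The uninfiltrated control helps with this background, although it says nothing about where unattached cargo goes.

The result therefore shows that fluorescent cargo is present in large assemblies, but it does not establish attachment, because the same band is expected without any coupling. Cargo expressed alone, or with cores lacking functional SpyCatcher, should be run to demonstrate this. The direct test is to heat the fraction thoroughly in reducing SDS buffer and blot for both GFP and core. A band recognised by both antibodies at the summed subunit mass, and absent from those controls, would demonstrate covalent joining.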